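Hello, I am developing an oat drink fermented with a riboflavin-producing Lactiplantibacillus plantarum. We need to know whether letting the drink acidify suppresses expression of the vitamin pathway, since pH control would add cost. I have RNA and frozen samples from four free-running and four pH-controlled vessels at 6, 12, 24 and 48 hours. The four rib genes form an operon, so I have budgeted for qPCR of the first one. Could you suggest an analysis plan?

Extend the budget to all four genes, which needs no new fermentations. Acid could leave the first gene steady while later ones fall or rise, for example through early termination or uneven RNA breakdown. You might then reject pH control on a misleading null.

Run one amplicon per gene at all four times, and check that efficiencies are near 100%. Subtract the mean reference Cq from each target Cq to get ΔCq. The controlled vessels' ΔCq minus the acidified vessels' ΔCq is the log2 fold change.

Plot four separate curves with confidence intervals. Beside them, plot riboflavin per cell and a stress measure such as growth, remembering that these can lag.

Next, model ΔCq on gene, pH regime, time and their interactions, with random effects for vessel and RNA preparation. If the acid effect depends on gene, check that the Cq difference between those genes shifts too, then report them individually, noting which follow the vitamin.

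I cannot say how likely disagreement is, as the evidence is sparse. If all four track together, one will do for later acidification runs with this strain.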